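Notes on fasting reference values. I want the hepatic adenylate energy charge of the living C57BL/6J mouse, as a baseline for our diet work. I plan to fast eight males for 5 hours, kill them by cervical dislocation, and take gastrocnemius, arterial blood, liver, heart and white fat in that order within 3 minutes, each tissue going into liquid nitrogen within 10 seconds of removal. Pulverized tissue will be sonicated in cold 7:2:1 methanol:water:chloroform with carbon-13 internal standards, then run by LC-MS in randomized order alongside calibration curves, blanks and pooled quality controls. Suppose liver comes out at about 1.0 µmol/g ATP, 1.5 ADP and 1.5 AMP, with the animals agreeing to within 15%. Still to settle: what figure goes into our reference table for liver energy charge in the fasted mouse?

Liver turns over its ATP pool in well under a minute and depends on a continuous oxygen supply to regenerate it. Once circulation stops, ATP falls within seconds, and adenylate kinase converts the accumulating ADP into ATP and AMP. Fasted liver has little glycogen to cushion this.

Does freezing within 10 seconds protect us? No, because the clock starts at dislocation. Liver is third in line, so it will have spent roughly one to two minutes warm and ischemic.

Energy charge is (ATP + ½ADP)/(ATP + ADP + AMP), which here gives 1.75/4.0, or 0.44. Perfused, living liver is normally around 0.8 to 0.9, with ATP near 3 µmol/g and AMP a small fraction of that. A 5-hour fast cannot explain the gap. A normal total pool of 4 µmol/g, shifted heavily toward AMP, is just what brief ischemia produces. Agreement within 15% shows only that the animals were handled alike, and the standards and quality controls cannot detect changes that precede extraction.

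No figure from this protocol should go in the table as a living baseline. If recorded, 0.44 must be labeled as post-mortem liver. To get the reference value, I will anesthetize the mice, keep them warm and breathing well, and freeze-clamp the liver in situ with nitrogen-cooled tongs before taking blood or other tissues. I expect roughly 0.8 or above, and will enter the measured value with the anesthetic stated.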